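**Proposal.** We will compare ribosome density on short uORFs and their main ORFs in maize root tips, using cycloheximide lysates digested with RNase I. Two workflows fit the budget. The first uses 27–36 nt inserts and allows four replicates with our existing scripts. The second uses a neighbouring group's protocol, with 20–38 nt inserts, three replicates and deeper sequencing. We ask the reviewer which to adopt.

**Review.** These workflows differ in which molecules are eligible to be counted, as well as in precision. An eligibility rule tied to a molecule's state will skew a comparison wherever that state is commoner on one side, and an additional replicate inherits the same skew.

Footprint length is such a rule. An occupied A-site gives about 28–36 nt, whereas a vacant one, judging from footprint geometry, gives about 21–25 nt, with or without cycloheximide. In maize, the shorter kind can be enriched at starts, over roughly the first 25 codons and at stops, which together cover a short uORF. The first workflow would probably make uORFs look emptier, relative to main ORFs, than they are. This picture comes largely from one laboratory and is not consistently seen by others, so the difference may prove modest.

I recommend the second workflow, because it keeps the short footprints and lets you measure the bias in your own material. Add a plot of both read ends around stop codons, by length. Genuine short footprints should align with long ones at the 5′ end, finish about 8–12 nt earlier, and be periodic. Do not reject a library because its short peak is small, as that is common. Report per-codon densities for each class and for both together, and state how far the combined ratio departs from the long-only one.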